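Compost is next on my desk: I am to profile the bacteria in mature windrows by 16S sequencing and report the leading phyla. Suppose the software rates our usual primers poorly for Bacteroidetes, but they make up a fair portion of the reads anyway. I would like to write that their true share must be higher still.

Calling that share a minimum could put the error on the wrong side. In forest soil at 53°C annealing, 967f/1391r overshoots qPCR for Bacteroidetes despite poor predicted coverage. It's only my hunch that compost could do likewise, so I'll measure it. I'll count raw mismatches beside the weighted scores, as counts sometimes mirror reads better. Then I'll run phylum and total bacterial qPCR on a few sequenced extracts, take the ratio, and see whether reads sit above or below it beyond replicate noise. Until then, “higher still” stays out of my report.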